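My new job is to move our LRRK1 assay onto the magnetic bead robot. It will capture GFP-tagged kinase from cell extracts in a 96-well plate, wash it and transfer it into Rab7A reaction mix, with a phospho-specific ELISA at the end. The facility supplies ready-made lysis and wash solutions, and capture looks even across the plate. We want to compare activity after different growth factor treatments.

Even capture doesn't tell me that the enzyme works. I need to read those bottle labels, because 1% Triton X-100 yields normal amounts of sluggish LRRK1. I'll specify 0.3% CHAPS for lysis and no Triton in the wash plates. That, or pricier 1% digitonin, should bring activity nearer the recombinant enzyme's. Few data support this, so my first plate will compare Triton and CHAPS preparations with recombinant LRRK1, normalised for kinase amount. Our direct lysate blots can stay in Triton, as switching would cost about half their Rab7A signal.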